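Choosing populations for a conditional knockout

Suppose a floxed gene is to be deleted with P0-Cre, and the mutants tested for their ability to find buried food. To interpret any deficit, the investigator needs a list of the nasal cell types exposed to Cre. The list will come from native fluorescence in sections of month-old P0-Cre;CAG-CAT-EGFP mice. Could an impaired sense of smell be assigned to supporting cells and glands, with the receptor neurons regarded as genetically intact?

Most investigators would list the green cell types and treat the remainder as untouched. Here that would wrongly clear the neurons. Some are labelled by P0-Cre with ROSA26-lacZ and amplified staining, although native CAG-CAT-EGFP fluorescence shows none. Whether the promoter is silent or the processed GFP too dim remains unsettled.

Build the list with ROSA26-lacZ as well. At four weeks, co-stain for OMP and tyramide-amplified β-galactosidase, fix the threshold using Cre-negative littermates, and examine many patches. Because findings vary among laboratories, compare native and amplified GFP on neighbouring sections from several of your own animals, adopting amplification if it uncovers clearly more neurons.

A germline-recombined control is a sensible test of whether neurons can display the reporter. It does not show that the reporter can recombine later. Late or inducible drivers therefore require validation at their time of action and a continuing ROSA26 comparison.

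Reporter labelling does not prove deletion of the gene under study. If any neurons are labelled, test that gene in neurons before attributing the behaviour to other cells.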